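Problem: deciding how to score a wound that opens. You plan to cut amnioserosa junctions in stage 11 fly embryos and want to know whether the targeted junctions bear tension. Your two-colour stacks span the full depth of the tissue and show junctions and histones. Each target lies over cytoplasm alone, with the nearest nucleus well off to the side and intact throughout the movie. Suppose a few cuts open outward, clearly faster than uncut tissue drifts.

Most people would first read the opening as recoil and measure it, and here that is right. Outward movement in the amnioserosa is suspect when the cut also strikes a nucleus, because the two have been observed to go together. Your targets have no nucleus beneath them, so there is none to cut and none bulging up to stretch the junction.

Measure vertex separation before and after ablation, subtract the drift as usual, and score the cuts that open as evidence of tension at those junctions.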